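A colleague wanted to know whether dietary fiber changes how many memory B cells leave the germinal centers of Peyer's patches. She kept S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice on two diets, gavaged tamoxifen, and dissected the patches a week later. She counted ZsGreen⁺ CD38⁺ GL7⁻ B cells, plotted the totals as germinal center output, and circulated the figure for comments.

These totals combine two lineages. The driver also labels activated B cells that become memory without entering a germinal center (GC), and Peyer's patches contain both kinds. After protein immunization, roughly half of labeled memory may be GC-independent, even with delayed tamoxifen. Diet could affect either route.

Regating will not rescue the total. Keeping only switched cells drops genuine IgM⁺ GC progeny, and antigen bait can enrich the wrong lineage. She needs to record division history.

1. Add Vav-tTA and Col1a1-tetO-H2B-mCherry to the line, so that each division under doxycycline halves mCherry.
2. Three days before tamoxifen, inject 2 mg doxycycline intraperitoneally, then provide 1 g/L in 5% sucrose water for six days.
3. Harvest three to ten days after tamoxifen.
4. Count mCherry-low labeled memory as predominantly GC-derived, using each animal's GC cells as the low reference and follicular cells as the high one.

Findings vary between laboratories, and gut proportions may differ. She should verify that nearly all GC cells are low and that low memory cells carry more mutations.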